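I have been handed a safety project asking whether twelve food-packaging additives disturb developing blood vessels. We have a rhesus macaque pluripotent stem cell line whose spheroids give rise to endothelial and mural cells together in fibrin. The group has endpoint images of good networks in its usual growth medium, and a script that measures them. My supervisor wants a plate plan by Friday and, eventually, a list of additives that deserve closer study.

Our usual medium alone could make a harmful additive look harmless. In cultures like these, VEGF and FGF2 favor outward sprouting, while unsupplemented vessels start inside the spheroids. The controls end up looking similar, but a chemical can abolish vessels in just one condition. I need both media, and hunting for a halfway dose would probably just give me a flat curve.

1. I will make serum-free basal medium from Advanced DMEM/F12, GlutaMAX and 60 µg/mL ascorbic acid, with 5 µg/mL aprotinin to preserve the fibrin.
2. I will embed roughly 10–30 small spheroids per 25 µL gel and give 6 µM CHIR99021 on days 0–2. It must then come out, or it will block endothelial differentiation.
3. On days 2–12, each additive goes into both basal medium and medium with 50 ng/mL VEGF plus 20 ng/mL FGF2, refreshed every three days.
4. Both conditions will share a plate, each with its own vehicle wells. I will pilot continued CHIR99021 as an inhibitor in both, and 20 µM DAPT as a control expected to eliminate vessels only with supplements.
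5. I will image sprouts around day 6 and networks on days 12–14.
6. I will measure area, branch count and mean length, estimating diameter as area/(count × mean length). Sheets, rounded cells and missing endothelium get separate scores, because fluorescence need not mean vessels.
7. Each effect will be calculated against vehicle in the same medium, with thresholds based on that medium's variability. A hit in either counts. To claim medium dependence, I will test the additive-by-medium interaction across independent differentiations.

Support for this design is limited to a few compounds in one line, so I cannot assume it transfers to ours. First I will confirm that both media yield networks and that supplements increase early sprouting. If basal cultures fail, I will try the lowest supplementation that sustains them.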